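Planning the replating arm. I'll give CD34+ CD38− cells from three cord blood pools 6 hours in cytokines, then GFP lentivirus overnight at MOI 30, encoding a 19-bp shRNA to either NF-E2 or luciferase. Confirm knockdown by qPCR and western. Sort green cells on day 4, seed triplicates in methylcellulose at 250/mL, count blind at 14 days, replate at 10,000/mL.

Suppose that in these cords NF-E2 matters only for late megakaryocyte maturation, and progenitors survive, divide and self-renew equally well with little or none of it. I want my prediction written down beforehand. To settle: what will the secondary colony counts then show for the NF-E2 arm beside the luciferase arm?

Secondary counts at a fixed replating density measure the fraction of cells in the primary harvest that can still form colonies. Under the supposition, losing NF-E2 leaves progenitors intact, so a difference would need another source.

One candidate is a change in the harvest's composition, since fewer mature cells would enrich progenitors among the 10,000 replated. However, standard methylcellulose yields overwhelmingly myeloid and erythroid cells. Megakaryocytes are too small a share for their defective maturation to shift the denominator appreciably, and an erythroid requirement is excluded by the premise.

Another is toxicity from the hairpin itself. The burdens of transduction, GFP and hairpin expression are largely shared with the luciferase arm, and an MOI of 30 in these briefly stimulated, hard-to-transduce cells probably gives only one to a few integrations per green cell. Sequence-specific silencing of other genes would not be shared, and neither qPCR nor a western for NF-E2 would reveal it. It would, though, require this particular hairpin to repress something important strongly enough to alter clonogenicity. That can happen, but nothing given makes it the expected outcome.

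The prediction to record is that secondary colony counts will be about the same in the NF-E2 and luciferase arms, with a ratio near one within each cord pool despite confirmed knockdown. Absolute counts may differ considerably between pools. An unexpected, consistent deficit would call for a second hairpin or a resistant NF-E2 rescue before the supposition was rejected.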